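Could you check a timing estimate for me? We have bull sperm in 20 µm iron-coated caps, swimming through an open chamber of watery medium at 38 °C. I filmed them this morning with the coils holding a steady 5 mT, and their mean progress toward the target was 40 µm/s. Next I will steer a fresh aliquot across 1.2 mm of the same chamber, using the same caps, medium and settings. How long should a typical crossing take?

Divide distance by speed: 1,200 µm ÷ 40 µm/s gives 30 seconds.

Such estimates need adjusting when capped sperm are timed without a field and then steered with one. A static field can make them about 1.6 times faster, probably because restraining the head changes the tail's waveform. You filmed at your working field of 5 mT, so any gain is already in your number. You also measured progress toward the target, which is the right speed for a crossing. Plan on half a minute, with some spread between cells.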